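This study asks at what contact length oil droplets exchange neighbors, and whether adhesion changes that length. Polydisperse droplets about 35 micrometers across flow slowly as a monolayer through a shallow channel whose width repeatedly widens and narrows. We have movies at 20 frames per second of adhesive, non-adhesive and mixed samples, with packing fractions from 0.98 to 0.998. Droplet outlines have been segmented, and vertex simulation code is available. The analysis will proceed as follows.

We will define the threshold as the onset of rapid contact collapse. Multiplying shear rate by frame interval would suggest that almost no flat contact survives to the last frame. However, a flat stretch about one junction width long can vanish between frames, even without adhesion. A finite length alone will therefore not count as an adhesive effect.

For many events per sample type, we will record flat length, junction width and junction center separation ℓ. Because the expected size rests on thin evidence, we will repeat this at other frame rates and flow speeds. Samples will be compared at equal packing fraction φ, measured equatorially in each movie, since mixtures can compact over successive cycles.

As a cross-check, quasistatic simulations with matching polydispersity and strain amplitude will use ℓ = α√((1−φ)/ρ), with ρ droplets per area. We will adjust α until simulated and filmed droplets yield at the same elongation, expecting roughly double the touching-junction value of 2.0. This check will cover only φ above about 0.995 and flows slower than droplet relaxation.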